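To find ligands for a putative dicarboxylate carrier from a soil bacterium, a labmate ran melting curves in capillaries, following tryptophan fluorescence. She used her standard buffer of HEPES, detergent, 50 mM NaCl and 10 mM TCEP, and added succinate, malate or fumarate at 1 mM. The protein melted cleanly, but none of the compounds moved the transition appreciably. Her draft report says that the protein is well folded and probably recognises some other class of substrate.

Subtracting the melting temperature in buffer from that with ligand is standard practice, but it assumes that the reference protein has an empty site. Hers may already be occupied and stabilised. TCEP has three flexible carboxylate arms, and a site that accepts a pair of carboxylates may leave the rest of the molecule outside. Millimolar TCEP can block a dicarboxylate transporter and raise its melting temperature by several degrees, which could mask a substrate's effect.

I recommend these steps before she changes the annotation.

1. Check the buffer and protein stock for anything with two or more acidic groups, and presume that millimolar amounts interfere until tested.
2. Most importantly, exchange the protein into TCEP-free buffer and repeat the screen. If it needs reducing, try β-mercaptoethanol or up to 0.5 mM TCEP.
3. Raise the candidates to about 10 mM, using neutralised stocks. Shifts may require around 100 times Km and do not measure affinity. Keep sodium near 50 mM, since very low sodium or high salt can suppress them. Include a known substrate once one is established.
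4. Treat TCEP as another candidate, titrating from zero to 10 mM at matched pH, sodium and potassium. Compare equimolar β-mercaptoethanol and, if available, an active cysteine-free variant to separate binding from reduction.
5. Include protein-free blanks. If she switches to CPM dye, TCEP will raise the background, and about 8 µg protein per 50 µl may be needed.
6. Repeat any shift with a folded binding-site mutant. A much weaker response points to the substrate pocket.
7. Confirm hits by uptake, using a reductant level that leaves the initial rate intact. If TCEP inhibits, test whether extra substrate restores transport.

TCEP sensitivity has been established for only one such transporter, and how it binds is unknown. Step 4 will indicate whether it matters here.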